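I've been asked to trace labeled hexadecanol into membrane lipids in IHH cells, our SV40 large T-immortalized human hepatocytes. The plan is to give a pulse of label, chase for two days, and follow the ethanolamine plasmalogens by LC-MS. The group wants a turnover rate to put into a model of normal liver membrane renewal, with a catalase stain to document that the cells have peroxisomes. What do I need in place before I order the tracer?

The rate will mean little unless these cells make ether lipids normally. Fatty alcohol enters that pathway through alkyl-DHAP synthase, which reaches peroxisomes using its PTS2 targeting signal and the receptor PEX7. IHH cells can lack PEX7, leaving plasmalogens and phytanic acid α-oxidation markedly deficient. Catalase enters by the PTS1 route and would still look punctate. Even β-oxidation would pass.

That defect is known from just one IHH-A5 stock, so I can't assume ours has it. I'll stain ours for peroxisomal thiolase, another PTS2 protein, together with catalase, using HepG2 as the import control. If both are punctate, import is probably fine. Diffuse thiolase with punctate catalase rules our stock out.

Whatever I see, I also need to measure plasmalogens against control primary skin fibroblasts. HepG2 is no automatic fallback, since it can import thiolase and still have almost no plasmalogens.

The tracer order waits for both checks. If IHH fails either, I'll trace in control fibroblasts and tell the modelers that the rate doesn't come from liver cells.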